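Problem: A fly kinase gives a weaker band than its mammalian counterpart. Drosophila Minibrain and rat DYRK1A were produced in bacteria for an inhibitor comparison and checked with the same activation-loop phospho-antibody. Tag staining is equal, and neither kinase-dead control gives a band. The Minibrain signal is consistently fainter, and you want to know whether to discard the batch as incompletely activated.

Possible cause: The antibody may be reading several phosphotyrosines, and orthologs need not share them. Blank kinase-dead lanes cannot exclude this, since all autophosphorylation is missing there. For instance, anti-phospho-HIPK2 (Tyr361) binds bacterial DYRK1A even when the intended target, Tyr321, has been mutated.

Action: Keep the batch, since its band indicates that active kinase formed. For each species, prepare wild-type, inactive and loop tyrosine-to-phenylalanine proteins in parallel. Blot for the loop epitope, general phosphotyrosine and the tag. Correct phospho-signals for the inactive lane, then normalize to tag wherever the tag is clearly above background.

Interpretation: A band in the loop mutant means that the antibody is not specific for that site. The difference from wild type is not occupancy, because activity may have changed too. A missing band supports specificity only if the mutant remains autophosphorylated elsewhere. Use tandem mass spectrometry if the answer is unclear and the residue matters. Passing in one species does not validate the antibody in the other. Judge suitability for inhibitor work with a substrate assay.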